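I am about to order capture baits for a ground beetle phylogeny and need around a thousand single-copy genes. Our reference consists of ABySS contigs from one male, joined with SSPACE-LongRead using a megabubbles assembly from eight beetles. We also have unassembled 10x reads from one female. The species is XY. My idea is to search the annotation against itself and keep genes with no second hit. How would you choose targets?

Hold the order, because that search could reject most of your good targets. Megabubbles output includes both haplotypes, and scaffolding can carry them into the reference as apparent paralogs. Expect many or most complete BUSCOs to be duplicated even if the ABySS contigs were clean.

Run BUSCO on both inputs and the reference to see where duplication enters. Then assemble your female, export as pseudohap2, and keep only one pseudo-haplotype. Test it for residual alleles using BUSCO duplication, half-depth regions, and excess length relative to her k-mer estimate. If these suggest haplotigs, use Purge Haplotigs and retest. Rescaffold with the result and reannotate.

To learn whether the old duplicates were real, map raw reads to the checked pseudo-haplotype and obtain mean depth per BUSCO, both including and excluding mapping quality zero. Divide the median for formerly duplicated genes by that for single-copy genes. A value near one indicates artifacts, and near two suggests collapsed paralogs. As a control, X-linked genes should show half the autosomal depth in your male and full depth in your female.

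Finally, select unique, normal-depth targets from the new annotation.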